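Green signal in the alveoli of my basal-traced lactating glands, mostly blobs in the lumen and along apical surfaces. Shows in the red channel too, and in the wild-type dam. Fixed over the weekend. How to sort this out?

That's almost certainly milk autofluorescence, made worse by the long fixation. Signal in both channels and in a wild-type dam can't be your reporter, and milk protein and fat globules sit exactly where you describe.

For the tissue you have, stain with anti-GFP (assuming a GFP or YFP reporter) and a far-red secondary such as Alexa Fluor 647, where background is much lower. Chicken anti-GFP at 1:500 to 1:1,000 overnight is a good start. Add K14 or SMA, since real basal labeling should follow thin myoepithelial processes around the outside of each alveolus. Set exposures and thresholds on identically stained wild-type sections.

If the blobs still interfere, try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining. Test a spare section first, because it can dim real signal and add far-red background. Failing that, use spectral unmixing with the wild-type as your reference, or switch to chromogenic GFP staining, which avoids fluorescence altogether.

Next time, let the pups nurse right up to collection to drain the glands. Cut pieces 2 to 3 mm thick, rinse well in PBS, and fix in fresh 4% PFA for two to four hours at 4°C. For a Friday harvest, wash after fixing and leave the tissue in cold 30% sucrose over the weekend.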